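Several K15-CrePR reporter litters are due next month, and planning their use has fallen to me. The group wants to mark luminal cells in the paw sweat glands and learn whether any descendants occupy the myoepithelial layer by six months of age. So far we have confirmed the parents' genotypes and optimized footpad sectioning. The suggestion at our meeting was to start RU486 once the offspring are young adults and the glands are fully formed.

Waiting sounds sensible because it avoids multipotent progenitors, but K15 seems to be active in both layers of the mature coil. Even two days of adult RU486 can label myoepithelial cells that persist for months, and I could mistake them for luminal offspring. I should induce during morphogenesis and reach six months by lengthening the chase.

1. I will pilot a dose suitable for pups and give it daily from postnatal day 5 (P5) through P9. Separate litters, housed apart, will receive vehicle.

2. I will include an adult-induced pilot with the same reporter, expecting label in both layers. Results from other labs are mixed, and dose or reporter differences may account for some of the apparent age effect. For example, tdTomato may reveal recombination that LacZ misses.

3. At P22, I will collect baseline paws. K8 or K18 will identify luminal cells, and smooth muscle actin or p63 will identify myoepithelial cells.

4. From confocal stacks, I will calculate each mouse's off-target fraction as labeled myoepithelial cells divided by all labeled coil cells. I will proceed only if it is near zero and luminal labeling clearly exceeds vehicle. Otherwise, I will lower the dose within P5–P9 or validate another luminal driver. I will not drift later, since the transition between P9 and P21 is unmapped.

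5. At P180, I will collect the induced littermates, which will have had no more RU486. Age-matched vehicle mice will be collected too, because adult leak could mark either layer.

6. I will compare P180 with P22, scoring coil, duct and epidermis separately. A change of fate is worth considering only if myoepithelial labeling exceeds what initial contamination and leak could account for.

If we switch drivers or tissues, I will have to establish the timing afresh. For now, the pup dosing plan must be ready before the litters arrive.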